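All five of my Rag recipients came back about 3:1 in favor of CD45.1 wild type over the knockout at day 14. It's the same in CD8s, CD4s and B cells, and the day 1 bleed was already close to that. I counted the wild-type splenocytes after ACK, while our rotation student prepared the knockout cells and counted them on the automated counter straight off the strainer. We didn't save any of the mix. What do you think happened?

Most likely the mix went in at 3:1. The knockout count probably included unlysed red cells, so you injected fewer leukocytes than intended. A skew present on day 1, equal across lineages and stable afterward fits that well. Poor viability of the knockout preparation is the runner-up, and an engraftment defect is much less likely.

1. Count one spleen both ways, before and after ACK, to see whether you reproduce the gap.
2. Normalize each mouse's day 14 ratio to day 1. Your numbers suggest little or no disadvantage over that interval.
3. Repeat with identical lysis and counting, check the mix by flow with a viability dye, adjust to 1:1, and save an aliquot.

If a verified 1:1 mix still skews by day 1, investigate early survival and homing.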